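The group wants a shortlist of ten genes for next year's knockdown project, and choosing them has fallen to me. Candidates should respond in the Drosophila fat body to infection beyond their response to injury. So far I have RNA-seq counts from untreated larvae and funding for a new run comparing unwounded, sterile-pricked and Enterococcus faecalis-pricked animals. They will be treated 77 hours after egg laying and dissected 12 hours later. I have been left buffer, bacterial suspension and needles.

My ranking will only be useful if the fat bodies are undamaged. Pricking these pressurized larvae in buffer or suspension regularly ejects fat body and gut, so I could end up shortlisting responses to torn organs. I will coat the infection group with bacteria first, then make every puncture under mineral oil. All three groups will rest in oil on ice for ten minutes before going back on food, and any with escaped tissue will be dropped. Since the benefit lacks measured rates, I will check extrusion and next-day survival before booking the sequencing.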